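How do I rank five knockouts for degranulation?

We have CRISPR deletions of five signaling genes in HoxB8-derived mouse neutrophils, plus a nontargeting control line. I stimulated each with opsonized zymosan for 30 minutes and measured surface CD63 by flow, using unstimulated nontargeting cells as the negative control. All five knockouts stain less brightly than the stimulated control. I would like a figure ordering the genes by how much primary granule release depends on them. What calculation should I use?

The usual first move is to scale each knockout's CD63 between the resting and stimulated control values. That can put your genes in the wrong order.

The larger problem is that CD63 reaches the surface on other vesicles besides primary granules. A line can keep roughly half its stimulated CD63 while releasing no myeloperoxidase (MPO) above baseline, whereas the two readouts may agree in another line. The evidence for this is narrow and supplies no correction factor, so you need to measure cargo from your own lines.

Deleting kinase pathway genes can also lower resting CD63. If controls rise fivefold, a halved baseline adds 12.5 percentage points of apparent inhibition when you subtract the control's resting value.

Repeat the experiment as follows.

1. Pilot the zymosan dose. MPO may rise only twofold, so use the variability to decide how many repeats you need.
2. Plate unstimulated and stimulated wells for all six lines, matching cell numbers and incubation times.
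3. Chill and spin after stimulation. Store the supernatants with protease inhibitors at −80°C.
4. Run an MPO ELISA, starting near 1:30 to 1:50 and adjusting to stay within the standard curve.
5. Stain the unpermeabilized pellets for viability, a neutrophil marker and CD63. Record intensity and percent positive. Exclude conditions with poor viability, because dead cells leak MPO.
6. For each readout within each experiment, calculate percent inhibition = 100 × [1 − (knockout stimulated − knockout unstimulated) / (control stimulated − control unstimulated)].
7. Order the genes by mean MPO inhibition from at least three independent experiments, calling differences within noise ties.

Show CD63 alongside, including each line's resting level relative to control and its own fold rise. If baselines differ, stain permeabilized cells for total CD63. If the readouts conflict, trust cargo and ideally confirm with elastase. Since zymosan is a particle, also check whether the deletions impair its uptake.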